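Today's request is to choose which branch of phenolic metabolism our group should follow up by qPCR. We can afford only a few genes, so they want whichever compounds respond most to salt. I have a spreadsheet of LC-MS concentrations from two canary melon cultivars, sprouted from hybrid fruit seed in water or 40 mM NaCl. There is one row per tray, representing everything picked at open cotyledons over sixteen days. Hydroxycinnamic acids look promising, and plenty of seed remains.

Before ordering primers, I need to know whether that rise happened inside any sprout. Each row mixes quick and slow germinators. Slow melon sprouts can carry several times the hydroxycinnamic acids of quick ones at the same stage, a gap larger than mild salt usually makes. If salt just made more sprouts slow, I could be chasing an induction that never occurred. I could also be overlooking a flavonoid that responds mainly in quick ones. The spreadsheet cannot settle this, so I need a rerun with cohort as a factor.

First I'll time about 200 seeds from each lot to define early and late windows, then sow enough to get about 0.1 g dry from each tray's smaller cohort, plus tissue for RNA.

At 20 °C I'll start from days 6 and 14, giving salted trays a day or two longer. Both times I'll take only sprouts with fully expanded cotyledons, tallying and discarding overgrown ones. If they trickle in, I'll pick daily within my windows.

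Every tray's cohorts get separate counts, weights, and shoot and root lengths, with the same organs sampled. I'll freeze them apart, reserve the RNA portions and freeze-dry the rest.

For each compound and class, I'll fit salt, cohort, cultivar and all interactions, treating tray as random because it supplies both samples. Then I'll tabulate salt effects within cohorts alongside cohort shares.

To revisit the spreadsheet's signal, I'll rebuild tray values as C = (1 − w)E + wL from the early and late concentrations and the late dry-mass fraction, w. Whatever disappears when I insert the control's w came from the mixture.

Only compounds that respond within a cohort earn primers, and the qPCR will use that cohort and cultivar. The evidence behind my worry is narrow and cultivars can go opposite ways, so the rerun decides. Even then, I can't untangle germination speed, exposure time and genotype.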